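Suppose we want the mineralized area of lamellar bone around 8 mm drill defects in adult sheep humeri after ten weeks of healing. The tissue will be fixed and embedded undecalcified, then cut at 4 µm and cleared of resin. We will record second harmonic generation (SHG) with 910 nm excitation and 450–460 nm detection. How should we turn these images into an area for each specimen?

Begin with what contributes to the image. Mineralized bone generates SHG, and so does deep osteoid, the unmineralized layer against it. A mask containing both has the area

A(SHG) = A(mineralized) + A(emitting osteoid).

For a thin layer of width d covering a boundary length L, the excess is approximately d × L. Here d is something like 8 µm. A hypothetical trabecula 100 µm wide and coated on both sides would therefore appear about a sixth too large. Since the coated length can vary among specimens, a fixed percentage correction will not do.

A higher threshold could remove the excess only if osteoid were consistently dimmer than bone. Yet deep osteoid, for all its scarcity of fibrils, can be the brighter tissue. Raising the threshold could then discard bone while keeping osteoid. We need an independent measurement of mineral, which leads to these steps.

1. Record SHG from a few sections, then obtain backscattered electron images. Use the identical sections, because structure changes from one cut to the next.

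2. Register the pairs internally. X-ray fluorescence offers landmarks, with iron in marrow and zinc in mineralized bone. Osteoid is invisible in high-energy backscatter, so matching outer contours would conceal d.

3. Measure how far SHG continues beyond the mineral.

4. Calculate R = (osteoid intensity − background)/(bone intensity − background), using unsaturated pixels at matched lamellar orientation. Leave out the roughly 10 µm over which mineral rises. Expect brighter osteoid in this material only if R exceeds one.

5. Base the area method on step 3, since osteoid included in a mask adds area even when R is below one.

Where d is zero, we can keep the SHG outline. Where it is positive, we will first try labeling bone from the registered mineral image, multiplying the mineralized pixel count by the area of one pixel.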